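Someone comparing DNA replication origins would naturally assume that one shared PCR site gives a fair measure of their strength. But that site reads one point on a peak of newly made DNA. A deletion can pull it towards the summit, flattering the shortened origin. An identical assay can thus sample different things, and the cure is to match what is sampled.

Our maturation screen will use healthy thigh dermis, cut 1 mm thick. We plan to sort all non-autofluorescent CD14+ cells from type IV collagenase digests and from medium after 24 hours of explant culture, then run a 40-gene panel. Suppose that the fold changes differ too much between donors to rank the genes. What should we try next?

One gate is being applied after two kinds of harvest, and a fixed rule gives biased comparisons when the material beneath it shifts. The gate is our PCR site, and migration is our deletion. CD1c+ dendritic cells can leave while CD1c− macrophages stay, inflating apparent induction of dendritic genes. Varying macrophage shares could explain the scatter, and extra donors would leave the bias intact. Match the subset as follows.

1. Check retention first, since results vary between labs. CD14+CD1c− cells should be present in digested spent dermis and scarce among emigrants.
2. Gate live, single CD45+HLA-DR+CD3−CD19− cells, excluding autofluorescent macrophages and XCR1+ cells.
3. Set CD1c boundaries with a fluorescence-minus-one control for each preparation. Unlike a distance along DNA, this landmark fades slightly in culture, so include dim positives.
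4. Pilot the yield, then sort CD14+CD1c+ cells from both preparations and repeat the panel.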